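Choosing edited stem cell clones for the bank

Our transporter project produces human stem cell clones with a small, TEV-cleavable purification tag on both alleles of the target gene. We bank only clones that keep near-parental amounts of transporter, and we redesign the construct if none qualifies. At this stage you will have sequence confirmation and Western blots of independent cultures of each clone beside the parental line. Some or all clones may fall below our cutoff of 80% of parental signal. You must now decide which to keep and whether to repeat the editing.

Apply the cutoff only after removing the tag from the protein. Even a small tag can blur a band and make normal expression look deficient. Because every clone carries the same tag, they could all fail together for no biological reason.

1. Probe for a region of the transporter that survives cleavage, so that one antibody measures every sample.
2. Keep SDS, heat and cysteine-alkylating inhibitors out of the lysis procedure, because the protease must remain active.
3. Set up matched TEV and mock tubes from every lysate, parental included. Identical incubation separates the effect of cleavage from that of handling.
4. Optimize on spare lysate, starting with 2 µg TEV per 100 µg protein, pH 8, 1 mM DTT and one hour at 30°C. Raise the dose or time until the transporter has no tag signal and forms one band near the parental position. A partial digest could still fail a good clone.
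5. Denature the finished reactions and run each clone's pair beside the parental pair, so that they share transfer conditions. Quantify whole band regions to include smears, and normalize to loading.
6. Calculate R = mean clone signal / mean parental signal for mock and digested tubes separately. Take confidence intervals across independent cultures, since repeated lanes miss biological variation.
7. Verify that TEV has not changed the parental signal, because that would distort the reference.
8. Select clones by the digested R. Recovery to about one shows that the deficit was in detection. Consider redesign if all clones stay below the cutoff after full cleavage, because some tags really do lower expression.
9. Immunostain permeabilized cells for the native transporter before banking, to confirm the result without a gel.

Never substitute a standard correction factor, as the evidence for this effect comes from just one protein. Log untested clones as "abundance unresolved" and keep them.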